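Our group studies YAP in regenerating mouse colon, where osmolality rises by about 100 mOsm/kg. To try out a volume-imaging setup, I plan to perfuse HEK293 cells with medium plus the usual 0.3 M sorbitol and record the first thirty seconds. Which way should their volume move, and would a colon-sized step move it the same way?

You're inferring a mild response from a severe one, which fails if different intensities engage opposing pathways that control the readout. YAP phosphorylation can behave like that, falling through OXSR1 at the colon-like 0.1 M sorbitol but rising at 0.2 M or more. Labs differ on this, so it needs checking whenever YAP is the measurement.

Your measurement, however, is immediate water loss. Sorbitol enters cells poorly, so either dose draws water out. YAP may well respond oppositely at the two doses, but that cannot change the direction of the initial flow.

Go ahead with 0.3 M. Expect shrinkage, and expect a colon-sized step to cause shrinkage too, only less.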